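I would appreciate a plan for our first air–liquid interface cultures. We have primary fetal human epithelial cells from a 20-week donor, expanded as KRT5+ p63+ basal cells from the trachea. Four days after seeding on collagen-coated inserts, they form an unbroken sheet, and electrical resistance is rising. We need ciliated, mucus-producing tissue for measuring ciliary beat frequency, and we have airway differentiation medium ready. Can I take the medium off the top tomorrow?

Yes, go ahead. Waiting beyond confluence matters in primary fetal alveolar cultures, where HTII-280+ type II cells accumulate after the sheet closes and do so better submerged. Your cells are tracheal basal cells, so there is no type II population to build. They give rise to ciliated and secretory cells, and air exposure encourages that differentiation.

1. Inspect every insert tomorrow, including the rim. Record resistance, subtract the value of a coated blank, and multiply by membrane area. Give any insert with gaps another day or two.
2. Aspirate the apical medium without touching the cells. Put airway differentiation medium in the lower chamber, at the volume recommended for your inserts.
3. Look at the surface daily for the first few days and remove any liquid that seeps through. A little is common at first. Persistent flooding suggests a damaged or incomplete sheet.
4. Change the basal medium every two to three days, and keep the incubator well humidified.
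5. Once mucus appears, rinse the surface about weekly with warm buffered saline, removing all of the rinse afterward.
6. Watch for beating cilia from roughly the second or third week, and allow about four weeks for differentiation. Donors vary, so let the appearance of the cultures set the final date.
7. Fix a spare insert and stain for acetylated tubulin, MUC5AC, and ZO-1 to confirm cilia, goblet cells, and tight junctions.
8. Record high-speed video from several fields on each of several inserts. Keep the temperature and the interval since washing constant, because both affect beat frequency. Average the fields within each insert before comparing conditions.

An intact sheet with rising resistance is the normal signal to lift airway cultures, and yours have reached it.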